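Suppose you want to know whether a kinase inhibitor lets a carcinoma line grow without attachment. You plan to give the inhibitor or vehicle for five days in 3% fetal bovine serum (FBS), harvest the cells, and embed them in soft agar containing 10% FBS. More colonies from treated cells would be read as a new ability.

**1. What produces the colony count?**

The count reflects the cells' own ability, the drug, and possibly the serum they had before harvest. Untreated LS174T cells grow in agar after culture in 10% FBS but poorly after about five days in 3%, even when the agar holds 10%. That evidence is anecdotal, and other lines may behave differently.

**2. Why is the planned vehicle control insufficient?**

It shows the drug's effect in low serum, but it may understate what the line normally does. An inhibitor that merely preserved or restored growth would then appear to have created it.

**3. What should you do?**

Keep that control and add a drug-free one precultured in 10% FBS. Harvest all arms identically and plate equal numbers of viable cells. If the controls give similar counts, the original comparison is enough for this line and schedule. If the 3% control falls short, keep both and add inhibitor in 10% FBS. Claim a gain over normal ability only if that arm outgrows the 10% control.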